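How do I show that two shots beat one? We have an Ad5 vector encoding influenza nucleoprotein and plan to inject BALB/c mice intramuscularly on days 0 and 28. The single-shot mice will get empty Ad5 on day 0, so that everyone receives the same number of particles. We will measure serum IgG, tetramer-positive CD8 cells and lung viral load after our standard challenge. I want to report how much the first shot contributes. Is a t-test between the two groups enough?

Change the groups before choosing a test. Mice given empty Ad5 become immune to the vector, which usually reduces or abolishes antibody and CD8 responses to an antigen it later encodes. Even one exposure can weaken CD8 responses. Your single-shot mice would probably underperform a true single dose, making the first shot look more valuable than it is.

1. Run four groups, matching dose, route and timing. A gets vaccine twice, B gets buffer and then vaccine, C gets empty vector and then vaccine, and D gets buffer twice. **B is your primary comparator**, and D is the challenge baseline.
2. Confirm that your insert contains a known CD8 epitope for BALB/c mice. Measure anti-Ad5 antibodies before the second injection to verify exposure.
3. Using mean log titers, calculate A − B, the total priming effect you want to report. It is the sum of the vector effect, C − B, and the antigen-specific effect, A − C. Your current plan gives only that last term.
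4. Estimate C − B separately for IgG, CD8 cells and lung viral load, with confidence intervals and two-sided tests. Suppression makes it negative for immune responses, while lost protection makes it positive for viral load.
5. If A resembles C and both outperform B, vector exposure may explain much of the benefit. Check detection limits first, because undetectable virus in A and C does not establish equivalence.

The tests are two-sided because antibodies occasionally rise after prior Ad5. This can happen with epitopes displayed on the capsid fiber and, for unknown reasons and on thin evidence, with Friend virus antigens. Comparing against C then understates the prime's benefit.

For your encoded nucleoprotein, expect suppression. Results are mixed between labs, though, so let your own C − B establish the direction.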